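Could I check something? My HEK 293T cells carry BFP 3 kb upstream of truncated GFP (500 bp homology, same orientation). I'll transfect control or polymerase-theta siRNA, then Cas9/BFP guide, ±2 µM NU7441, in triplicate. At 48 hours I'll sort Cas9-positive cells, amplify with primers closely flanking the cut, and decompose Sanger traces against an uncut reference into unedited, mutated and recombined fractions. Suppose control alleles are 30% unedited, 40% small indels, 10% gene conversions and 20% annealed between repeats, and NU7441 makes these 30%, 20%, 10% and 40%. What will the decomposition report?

The trace can only show what amplifies, so which alleles keep both primer sites? Unedited alleles, small indels and short gene conversions do. Annealing, though, collapses the repeats and deletes the intervening 3 kb, taking a BFP-specific downstream primer site with it. Primers lying wholly in shared sequence would avoid that, but they would also amplify the GFP donor, so I'll assume yours are specific.

That leaves 80% of control alleles visible and only 60% after NU7441, and the decomposition rescales each to 100%. Unedited alleles become 30/80 versus 30/60, and conversions become 10/80 versus 10/60. The drug would appear to reduce editing and increase recombination, although neither has changed. To see the doubling of annealing, you'd need something like digital PCR for loss of the spacer against a reference locus.

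As designed, it will report about 37.5% unedited, 50% mutated and 12.5% recombined for the control, and 50% unedited, 33% mutated and 17% recombined with NU7441, with annealing invisible in both.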